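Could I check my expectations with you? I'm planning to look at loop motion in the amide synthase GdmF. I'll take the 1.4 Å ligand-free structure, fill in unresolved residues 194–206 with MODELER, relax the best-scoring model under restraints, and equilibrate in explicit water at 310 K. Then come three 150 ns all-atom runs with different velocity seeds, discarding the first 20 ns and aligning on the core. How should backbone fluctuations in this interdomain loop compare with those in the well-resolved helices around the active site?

Let's follow the loop from crystal to fluctuation plot. We start with thirteen residues missing from a 1.4 Å map whose surrounding structure is well defined. That suggests they occupy multiple conformations, although it doesn't tell us how quickly they move.

Next we build coordinates, keeping one model and leaving the alternatives behind. Another program could well give us a different loop, and all three runs inherit our choice. To change the comparison, though, that choice would have to pin the loop as firmly as a packed, hydrogen-bonded helix throughout every run. That is unlikely for an exposed, disordered segment at 310 K once restraints are released. The starting model should influence which conformations we visit and the exact amplitude much more than the ranking.

We then discard 20 ns, removing much of the initial relaxation, and keep 130 ns per run. Slower rearrangements may be missed, but that would generally understate loop motion, and local backbone movements are fast enough to be sampled. Finally, aligning on the core removes overall tumbling while retaining the loop's motion relative to the active site.

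We should therefore see clearly larger backbone fluctuations in residues 194–206 than in the helices. As rough estimates, we might get root-mean-square fluctuations of 2 to 4 Å near the loop's middle, tapering towards its anchors, against 0.4 to 0.8 Å in the helices. The peak's height and shape will vary between runs, but the ordering should hold.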